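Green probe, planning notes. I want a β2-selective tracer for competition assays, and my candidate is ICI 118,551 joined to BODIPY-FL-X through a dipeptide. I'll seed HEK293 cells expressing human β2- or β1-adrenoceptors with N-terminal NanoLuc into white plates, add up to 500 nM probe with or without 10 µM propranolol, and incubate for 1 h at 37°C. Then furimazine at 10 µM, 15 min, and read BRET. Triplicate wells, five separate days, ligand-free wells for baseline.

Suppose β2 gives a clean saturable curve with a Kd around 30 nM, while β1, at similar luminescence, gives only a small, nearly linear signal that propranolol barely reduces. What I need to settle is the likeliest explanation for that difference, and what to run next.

If you called this probe selective and later proved wrong, the likeliest blind spot would be the β1 cells. Similar luminescence shows similar amounts of active NanoLuc, but furimazine also reaches intracellular protein, so it doesn't establish that β1 is folded, at the surface and able to give BRET. Propranolol can't expose that problem, because there would be no specific signal to displace. However, surface binding or energy transfer would have to be almost absent to produce your result. β1 generally reaches the surface well in HEK293 cells, and moderately poorer geometry would give a smaller curve that still saturated and was still displaced.

The tag could also alter affinity. It sits on a flexible N-terminus, away from the binding pocket within the transmembrane bundle, and your 30 nM Kd shows that tagged β2 binds well. To create this contrast, it would have to weaken β1 binding selectively by roughly thirtyfold or more. A small shift is plausible, but one that large is unlikely, particularly when the parent ligand already strongly prefers β2.

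The likeliest explanation is that your conjugate has retained real β2 selectivity. The small linear β1 signal is mostly bystander BRET from probe in the membrane or solution, and its β1 Kd probably lies well above 500 nM, so I wouldn't fit a value to it. Next, run a known nonselective fluorescent antagonist on both lines. Saturable, propranolol-sensitive binding will validate the β1 construct, and competing your probe against a spectrally separate tracer or a radioligand will estimate or bound its β1 affinity. Then proceed to β2 competition assays at about 30 nM probe, confirming that binding has levelled off by an hour. Using Cheng–Prusoff correction, you should find high affinity for ICI 118,551 and propranolol, and much lower affinity for CGP 20712A.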